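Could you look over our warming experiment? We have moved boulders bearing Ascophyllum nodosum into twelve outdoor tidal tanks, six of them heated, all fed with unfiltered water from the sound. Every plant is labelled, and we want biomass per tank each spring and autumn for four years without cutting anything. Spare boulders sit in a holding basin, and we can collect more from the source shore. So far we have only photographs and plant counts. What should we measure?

Most people would bundle each plant, tape its widest point and predict mass from length times that circumference squared. On clean plants, this gives the best fit. However, unfiltered seawater can carry mussel larvae, which settle among the shoots and tie them together with byssus threads. Tape around the mussels, and 10% extra girth becomes 21% extra biomass. Pull the shoots free, and you snap off growth you meant to follow. If heating affects settlement, either error could pass for a treatment effect.

Measure beneath the canopy from the first census:

1. Define a plant as everything growing from one holdfast. Record its length, L, from holdfast to longest tip.
2. For plants over 10 cm, take the circumference, c, around all shoots 2–3 cm above the holdfast, at constant height and tension. Record fouling and leave tangles alone.
3. Take only length for plants of 2–10 cm, and count anything shorter.
4. Measure about 200 spare plants identically, then cut, clean and weigh them to get mass, B.
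5. Fit ln(B) = a + b ln(L × c), comparing it with L × c² and length alone. Give small plants their own ln(L) regression, and test slopes before pooling different sources.
6. Convert each prediction with exp(predicted ln(B) + s²/2), where s² is the residual variance. Sum by tank and divide by area.

Expect a looser fit, and base your conclusions on tank totals. Repeat some readings to check consistency, and compare estimated with weighed totals on additional spare boulders.

The mussel problem is known from field experience and has not been quantified. You can gauge it by taping fouled spares before and after cleaning and weighing what breaks off. Choose the widest point only if you can count on the shoots separating freely for all four years.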